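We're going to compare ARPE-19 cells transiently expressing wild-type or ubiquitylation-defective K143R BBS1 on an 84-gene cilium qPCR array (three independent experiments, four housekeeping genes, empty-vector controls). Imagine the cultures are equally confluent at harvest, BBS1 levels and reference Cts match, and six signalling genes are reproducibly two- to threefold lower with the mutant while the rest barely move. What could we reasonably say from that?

A qPCR array measures each transcript relative to the housekeeping genes, averaged over the culture, so it reports selective changes well when the cultures are otherwise comparable. An overexpressed mutant could distort this by making cells sick, but toxicity sufficient to cause two- to threefold drops should also thin the monolayer or disturb many transcripts. You have equal confluence, stable references and 78 genes that barely move, so general toxicity is a poor explanation. Matched BBS1 levels also exclude a simple dose difference.

You could reasonably say that, compared with wild-type BBS1, K143R selectively lowers the expression of these six signalling genes in ARPE-19 cells. That is consistent with ubiquitylation at K143 helping BBS1 regulate cilium-associated signalling, although the array measures mRNA and does not measure pathway activity directly.

The empty-vector samples will tell you what kind of effect it is. If wild type raises these transcripts and K143R does not, the mutant has lost that activity. If K143R pushes them below empty vector, it probably interferes with endogenous BBS1.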